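A measure named after one property may depend on others, and groups that differ in those others will be misdescribed.

Geneticists estimate how many cells use each X chromosome from the balance of its two copies in RNA. Some samples, possibly pooled or contaminated, are unbalanced on other chromosomes as well. Examining those chromosomes reveals that the apparent preference need not concern the X at all.

Yeast biologists may judge how long a cell postpones division by how much it enlarges. A mutant that grows slowly enlarges less in the same time, and is wrongly classed as hasty. In both fields, a separate measurement is needed to tell the contributions apart.

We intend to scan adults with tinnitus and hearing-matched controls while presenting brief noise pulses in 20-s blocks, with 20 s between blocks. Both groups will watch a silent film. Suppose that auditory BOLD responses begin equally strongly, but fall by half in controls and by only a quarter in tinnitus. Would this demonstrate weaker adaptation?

The inference equates a fall in signal with a single process, although any other contributor could open the same gap. The fall corresponds to the RNA balance or the enlargement, and the hidden contributor is the undershoot after each pulse. Smaller undershoots in tinnitus would take less away from later responses, creating the appearance of weaker adaptation.

The result is therefore insufficient: accumulating undershoots can produce different plateaus from identical onsets and identical adaptation. Our separate measurement is the offset, 26–30 s after block onset, taken alongside the transient (4–6 s) and sustained (12–20 s) responses. A shallower offset in tinnitus would mean that undershoot could explain the gap, although both mechanisms may coexist. Repeat the sustained comparison among participants matched on offset, judging comparability by confidence intervals, and propose weaker adaptation only if the difference holds.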